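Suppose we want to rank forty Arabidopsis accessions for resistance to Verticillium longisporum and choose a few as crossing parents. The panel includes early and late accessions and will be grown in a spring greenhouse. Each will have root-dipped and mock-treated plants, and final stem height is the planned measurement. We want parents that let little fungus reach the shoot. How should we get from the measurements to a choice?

Start with what produces a height. It reflects the plant's inherent stature, its response to infection and its developmental schedule. Dividing inoculated by mock height corrects for stature, but the schedule can still influence the ratio.

Call relative height H, colonisation C and development time D, each standardised across genotypes. Write H = aD + e and C = bD + f, where e and f are the parts uncorrelated with D. Then a = r(H,D) and b = r(C,D). Multiplying the equations and averaging gives

r(H,C) = ab + cov(e,f).

If slow genotypes are both more stunted and less colonised, a and b are negative and their product is positive. Were both −0.6, this path alone would contribute +0.36, making the better growers the more colonised.

Bur × Ler families in winter or spring do show a weak positive correlation, although the two traits map to different loci. The path through development is the likely explanation. Nobody can assume the same for an accession panel, so the terms must be measured.

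1. Grow about 30 inoculated and 15 mock plants per accession, and calculate H.
2. Record D as days to maturity in the mocks.
3. When the first siliques mature, plate shoot tips on agar. The percentage giving fungal outgrowth is C, the only direct measure of what we want.
4. Calculate ab and compare it with r(H,C).
5. Scale the remainder to obtain the partial correlation, [r(H,C) − ab] / √[(1 − a²)(1 − b²)]. Resample accessions with replacement to get a bootstrap interval.
6. If the association disappears, compare accessions within maturity groups. Keep the unadjusted ranking too, since adjustment can conceal resistance linked to development genes. If it persists, look for linkage or another shared cause.

Height can substitute only if r(H,C) is strongly negative in this panel and season. Otherwise, choose the parents on C.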